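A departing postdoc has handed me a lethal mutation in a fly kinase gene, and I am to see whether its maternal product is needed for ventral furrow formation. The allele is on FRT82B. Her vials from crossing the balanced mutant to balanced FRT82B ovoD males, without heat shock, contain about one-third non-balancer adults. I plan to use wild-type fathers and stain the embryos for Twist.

Will I get mothers? Selection with ovoD fails when its chromosome is lethal over the mutation, as the common 2R version is over grh, probably owing to its insertion site. That calls for GFP-marked clones and hand-sorting. My cross already gives the expected third of non-balancer adults, so this combination is viable.

I will proceed with ovoD. I will bring in hsFLP, heat-shock the larvae, mate mutant/ovoD virgins to wild-type males, and collect their eggs. Sisters given no heat shock should lay none, which will confirm the selection.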